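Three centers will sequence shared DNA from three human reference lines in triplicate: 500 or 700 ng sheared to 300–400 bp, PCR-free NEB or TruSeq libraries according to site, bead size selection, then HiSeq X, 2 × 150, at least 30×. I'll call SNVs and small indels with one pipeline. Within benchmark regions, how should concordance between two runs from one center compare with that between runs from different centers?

The comparison turns on whether anything a site does to the DNA leaves a mark strong enough to change a germline genotype at 30×.

The obvious candidates are kit, input and insert size. Both 500 and 700 ng represent well over 100,000 genome copies, so even with substantial losses on beads and tube walls, library complexity far exceeds what you will sample. Without PCR, the main source of kit-dependent GC bias and repeat slippage is gone. Bead selection does shift the insert distribution, and shorter inserts give overlapping mates and slightly poorer mapping in repeats. To matter, though, that would have to leave many loci with only a few informative reads. A modest loss of effective depth rarely does so in benchmark regions, which exclude much of the hardest sequence.

Shearing also does more than break DNA. It can oxidize guanine, to an extent that depends on the buffer, and end repair can introduce errors near fragment ends. These could differ by site, but they typically affect a very small fraction of reads at any position. A heterozygous call rests on about half the reads, so this damage would matter mainly for mosaic or somatic calling.

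Finally, leftover adapters can promote index hopping on the patterned flow cell if the lines are pooled. At roughly a percent or less, that adds an occasional stray read, too little to change many genotypes.

I would expect concordance between centers to be essentially the same as within a center, with at most a slight advantage for runs from the same site. As rough estimates, both should be above 99% for SNVs and in the mid to high 90s for small indels. Most disagreements will come from read sampling at poorly covered loci and from indels in homopolymers and tandem repeats, wherever the libraries were made.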